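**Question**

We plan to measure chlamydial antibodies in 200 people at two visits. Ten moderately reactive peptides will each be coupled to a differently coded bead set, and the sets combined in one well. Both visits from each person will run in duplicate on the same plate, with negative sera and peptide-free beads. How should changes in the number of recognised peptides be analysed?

**Model answer**

Plate variation is the obvious worry, but each person's samples share a plate.

Combining ten peptides also raises the question of rivals dividing a limited surface. Peptides coated together can read below the best one alone despite excess antigen, probably because unlike neighbours prevent antibodies from using both arms. Moderate peptides lose most sensitivity. Since labs' results differ, such coatings need their own cutoffs and comparison with separate wells on the same sera.

That effect requires different peptides on one surface, however. Each bead here carries only one kind, and combining beads leaves its spacing unchanged.

Analyse as usual. Subtract each serum's peptide-free background, average duplicates, and apply each bead set's cutoff from negative sera. Count the recognised peptides at each visit and compare the counts with a paired test.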